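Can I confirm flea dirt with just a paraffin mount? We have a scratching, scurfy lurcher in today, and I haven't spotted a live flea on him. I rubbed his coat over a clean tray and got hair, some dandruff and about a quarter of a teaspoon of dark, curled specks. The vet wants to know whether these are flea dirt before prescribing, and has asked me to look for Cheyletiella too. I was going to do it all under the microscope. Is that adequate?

Yes, mount the debris in liquid paraffin and examine it as you planned, making sure that plenty of those dark specks go on the slide.

Microscopy becomes unreliable for flea dirt when a brushing holds only a particle or two, which are easily passed over among skin scale. For such a sample, you would keep half dry and test it on wet blotting paper, where the blood spreads into visible halos. You have a quarter of a teaspoon of suspect material, though. If it is flea dirt, it will be all over the slide, and either test usually suffices at that level.

1. Pick the hair out of the tray and gather the specks and dandruff together.
2. Spread the material thinly in liquid paraffin and apply a coverslip. Use more than one slide if it would otherwise be too thick to see through.
3. Select ×40 total magnification, which is the ×4 objective with ×10 eyepieces. Set the light to a moderate level and lower the condenser.
4. Look for dark red particles that are round or shaped like commas. Judge them under the microscope, because soil and other debris can pass for flea dirt to the naked eye.
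5. Carry on in rows until you have covered the whole coverslip, watching for mites and eggs. The flea question may be settled in the first field, but mites can be much scarcer.
6. Record flea dirt as present if you see the characteristic particles, and write down the mite finding separately.

If you find no mites and the vet still suspects them, collect more scale and mount that too, since a negative slide does not exclude Cheyletiella. For identifying this much dark material, your ordinary mount is all you need.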